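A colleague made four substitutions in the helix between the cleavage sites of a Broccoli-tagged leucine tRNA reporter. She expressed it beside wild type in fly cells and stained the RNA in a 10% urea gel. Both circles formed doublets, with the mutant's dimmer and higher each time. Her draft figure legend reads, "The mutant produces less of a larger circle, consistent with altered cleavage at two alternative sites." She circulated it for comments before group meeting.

The legend claims a size and a mechanism that the gel has not measured. A small circle can keep some of its fold in urea, so substitutions may retard it at constant length. Repeating the gel does not help, since a shape difference would repeat too. Nor do two bands establish two sites, as circles sharing a junction can separate.

For now, the legend should read, "The mutant circle migrates more slowly; the cause has not been determined." Even "consistent with altered cleavage" steers readers toward an untested answer.

The essential addition is junction sequence. She should derive both expected circles from the normal cuts and note which substitutions they contain. She should then make cDNA from both samples and amplify it with divergent primers. Products at intervals of one circle length would support circularity. Each junction must be aligned to its own construct's precursor and inspected for acquired exon bases or absent intron bases. Excising the upper and lower bands and sequencing them separately would guard against overlooking a minority product.

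The word "less" needs its own support. She should compute circle signal / (circle signal + precursor signal) lane by lane for biological replicates, and normalize both bands to a loading control, since loss of unstable precursor raises that fraction. She should also run in vitro transcripts of both precursors, image them with the Broccoli dye, and restain for total RNA. A reduced ratio of dye to total stain would suggest that aptamer misfolding is confounding her estimate.

If the boundaries differ, she can report exactly how. If they agree, she should state that no splice site change was detected and offer conformation or modification as the foremost possibilities, without claiming either. Such shifts are too poorly characterized for their size to distinguish these outcomes, so her own sequences must decide.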